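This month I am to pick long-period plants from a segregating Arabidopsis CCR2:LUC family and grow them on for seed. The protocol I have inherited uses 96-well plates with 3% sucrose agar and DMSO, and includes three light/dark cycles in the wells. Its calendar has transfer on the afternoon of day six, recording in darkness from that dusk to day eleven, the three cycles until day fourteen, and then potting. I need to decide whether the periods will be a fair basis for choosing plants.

The three cycles in the wells catch my eye. When Arabidopsis seedlings get one to three extra light/dark cycles in a plate like this before a dark recording, their CCR2:LUC rhythms become progressively weaker, and phase slips by about an hour per cycle. That would be a poor start for choosing individuals by their traces.

But on this calendar the cycles begin on day eleven, after the last reading. They are there to let the plants recover before potting. At the start of the recording, the seedlings are six days old and have been in the wells for only a few hours. Whether the deterioration comes from the wells or from growing older, these seedlings have had no extra exposure to either, and nothing I do afterwards can alter traces already saved.

So the job is the ordinary one:

1. I will entrain the family and the parental reporter line on growth plates in 12 h light/12 h dark, under 100 μmol m^-2 s^-1 white light at 22°C.
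2. On the afternoon of day six, I will put one seedling in each well, with luciferin as usual, and note its position.
3. At that dusk I will start recording in darkness at 21°C, continuing until day eleven.
4. I will return the plate to the light/dark cabinet for its three recovery cycles.
5. Meanwhile, I will fit the traces by FFT-NLLS to get each seedling's period and relative amplitude error, and identify the clearly rhythmic seedlings with periods longer than those of the parental line.

The periods are a fair basis for selection, and the calendar needs no changes. I will follow it as written and pot the long-period plants on day fourteen.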